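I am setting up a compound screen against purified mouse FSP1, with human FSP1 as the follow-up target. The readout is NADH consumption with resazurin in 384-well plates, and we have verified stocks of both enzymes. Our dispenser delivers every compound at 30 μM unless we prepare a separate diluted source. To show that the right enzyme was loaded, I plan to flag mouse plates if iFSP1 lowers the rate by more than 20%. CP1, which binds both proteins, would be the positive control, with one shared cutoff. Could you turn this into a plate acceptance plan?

Prepare the diluted source, because your present rule would probably flag every correctly loaded mouse plate. The human specificity of iFSP1 holds in cells, but with purified proteins in your kind of assay the margin is only about 40-fold. The IC50 is approximately 0.33 μM for human and 13 μM for mouse. Your standard dose should remove about 70% of mouse activity.

Before screening, dispense an iFSP1 series spanning about 0.01–100 μM against each verified stock, as far as it stays dissolved. Use the screening plates and the final NADH and resazurin concentrations, since changing substrates can change the apparent potency. Correct for background, normalize to vehicle, and fit remaining activity = 1/[1 + ([I]/IC50)^h], including the Hill slope h as a fitted parameter.

Next, make the diluted source deliver the geometric mean, √(IC50 human × IC50 mouse). I would expect about 2 μM. Those wells become your evidence of which enzyme was loaded, reading around 85% of vehicle for mouse and 15% for human.

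You can keep the 30 μM wells as supporting evidence. Begin with limits of 15–50% remaining for mouse and no more than 10% for human, but do not assign species from them alone.

Titrate CP1 against each enzyme as well, and give it two cutoffs. Its IC50 is around 2 μM for mouse and 30 μM for human, so your standard dose would nearly stop one enzyme and only halve the other. Its binding affinities do not predict this difference.

Finally, run independent pilot plates carrying both enzymes, and replace the provisional limits with your observed ranges, confirming that the species separate. This matters because the potencies I quoted come from a single laboratory and the starting limits have not been validated. If an enzyme stock gives an unclear answer, obtain a full curve or an intact mass before screening with it.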